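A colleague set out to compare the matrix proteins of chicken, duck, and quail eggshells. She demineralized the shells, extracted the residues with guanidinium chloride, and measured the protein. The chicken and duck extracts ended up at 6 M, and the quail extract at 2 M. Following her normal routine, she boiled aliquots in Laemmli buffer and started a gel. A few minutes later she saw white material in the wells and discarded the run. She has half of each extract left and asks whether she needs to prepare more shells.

The remaining extracts are probably usable as they are. The white material is what forms when guanidinium meets dodecyl sulfate, and seeing it does not establish that the protein has been lost. Her routine fell short because the salt was high in two samples and unequal across the gel, and because it included no step for clearing the wells. She should repeat the gel as follows.

1. Equalize the guanidinium at roughly 3 M, which helps the lanes run evenly. Taking V as the aliquot volume and C as its molarity, dilute strong samples with V(C/3 − 1) of water and supplement weak ones with V(3 − C)/5 of 8 M stock. Thus 25 µL of chicken or duck extract needs 25 µL of water, while 25 µL of quail extract needs 5 µL of stock. Base the protein loads on these new volumes.
2. Add a quarter volume of 5× Laemmli buffer, boil, and transfer to the wells promptly.
3. Apply 80 V and let the white deposit develop. Keep going until the dye has also passed into the stacking gel, since sample still in the well can be washed out.
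4. At that point, shut off the current, wash out each well, and put new running buffer in the gel compartment. This is the main correction. It removes the blockage and surplus salt, most likely after enough protein has already moved beyond them.
5. Resume the normal run, then stain with Coomassie or silver.

She should judge success from the stained gel, which ought to show consistent lane widths and separate bands at high and low masses. Misshapen lanes call for checking the salt adjustment and loading a smaller volume. Weak staining calls for checking the input and pausing somewhat later. Ethanol precipitation remains available if those measures fail or the extracts are too dilute.

Experience with this technique is narrow, and it is not validated for absolute quantities. She can look for missing or displaced bands by running a protein standard with and without guanidinium on opposite sides of the gel.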